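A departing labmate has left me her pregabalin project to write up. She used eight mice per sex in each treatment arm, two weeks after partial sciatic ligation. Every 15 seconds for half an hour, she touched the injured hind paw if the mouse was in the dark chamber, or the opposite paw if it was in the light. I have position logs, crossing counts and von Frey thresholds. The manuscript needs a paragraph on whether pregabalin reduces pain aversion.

A quick average across sexes could make a good analgesic look about half as effective as it is in males. That happens if female controls never acquire avoidance, leaving nothing for pregabalin to reduce. Simply splitting the drug comparison could mislead me too, by suggesting a male-only drug.

So I start with the vehicle animals. Whole-session light time can match even when learning differs, which means I need individual trajectories over six five-minute blocks. I'll take final minus initial percent time in light, then examine each sex's mean, confidence interval and count of rising animals. Controls should prefer darkness overall but increasingly leave it. I'll also fit a mixed model of treatment, sex, block and their interactions, with mouse as a random effect, although a nonsignificant sex-by-block term won't justify pooling groups this small.

A sex whose controls fail gets plotted and labeled inconclusive. A sex that passes gets a direct pregabalin-versus-vehicle contrast of shifts. I'll merge them only if both pass and look alike.

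Finally, I'll check crossings for sedation and thresholds for sensory relief, which can appear even where avoidance fails.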